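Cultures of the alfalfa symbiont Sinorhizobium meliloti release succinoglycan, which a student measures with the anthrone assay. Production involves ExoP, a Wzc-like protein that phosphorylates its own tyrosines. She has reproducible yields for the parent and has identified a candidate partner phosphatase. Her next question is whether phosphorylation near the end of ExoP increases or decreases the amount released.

Yield can reflect subunit contacts. If a contact requires a free tyrosine hydroxyl, both phosphorylation and phenylalanine destroy it, so a tail mutant can report the opposite of what was intended. It follows that she should alter the enzymes and preserve the tail. A Walker A lysine-to-alanine change lowers phosphorylation, phosphatase deletion raises it, and their combination should match the former if the enzymes are partners. After blots confirm kinase abundance and phosphorylation, yields ranked inactive kinase above parent above phosphatase mutant imply inhibition. The reverse ranking implies stimulation, although other kinase targets could contribute to either.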